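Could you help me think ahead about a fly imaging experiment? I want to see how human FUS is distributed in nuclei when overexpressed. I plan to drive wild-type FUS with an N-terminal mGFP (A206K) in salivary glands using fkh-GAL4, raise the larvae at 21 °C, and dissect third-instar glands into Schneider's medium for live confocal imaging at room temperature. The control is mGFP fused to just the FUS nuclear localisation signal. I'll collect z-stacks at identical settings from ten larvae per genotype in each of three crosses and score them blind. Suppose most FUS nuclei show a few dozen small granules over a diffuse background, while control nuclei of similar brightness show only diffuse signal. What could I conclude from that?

The comparison assumes that any effect of mGFP is shared by both constructs and therefore cancels. That holds for the tag's own tendency to cluster, but not entirely for its effect on FUS. A weak attraction between tags could be invisible in the control yet promote assembly of a protein that already self-associates. To explain the result, however, the tag would have to turn otherwise diffuse FUS into dozens of granules in most nuclei. A206K disrupts the GFP dimer interface, leaving negligible affinity at plausible nuclear concentrations, whereas FUS has its own low-complexity and RNA-binding domains that readily drive assembly. The N-terminal position also leaves the C-terminal localisation signal free. The tag might shift granule number or size, but it is unlikely to create the pattern.

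Concentration could also differ, since a shared driver does not guarantee equal protein levels. Comparing nuclei of similar brightness at identical settings deals with this, because each molecule carries one fluorophore. Dissection, medium and temperature are shared, and live imaging avoids fixation artefacts.

The remaining risk lies in what the granules are taken to be. These nuclei contain polytene chromosomes, so FUS binding to nascent RNA at active loci could produce a few dozen bright spots without forming separate droplets. That is quite plausible, but it would still be a real, FUS-dependent distribution.

The result would therefore support the conclusion that overexpressed, tagged wild-type FUS occupies both a diffuse pool and discrete granules in live salivary gland nuclei, and that granule formation requires FUS sequence beyond the localisation signal. Neither mGFP alone nor nuclear accumulation of a similar amount of protein accounts for it. The images would not establish whether the granules are liquid, aggregated, chromosome-bound or harmful, or whether they form at normal expression levels.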